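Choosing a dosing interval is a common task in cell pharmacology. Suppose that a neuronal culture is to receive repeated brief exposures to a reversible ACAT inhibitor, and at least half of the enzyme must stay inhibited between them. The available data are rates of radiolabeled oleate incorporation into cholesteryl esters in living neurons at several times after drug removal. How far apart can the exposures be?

These rates would suggest too short an interval. Cholesterol gathers beside inhibited ACAT, so the first enzyme molecules freed work unusually fast, and labeling can even exceed control values. Repeat the time course using CHAPS lysates diluted into phosphatidylcholine–taurocholate micelles with a fixed excess of cholesterol. Add labeled oleoyl-CoA and measure ester formed per minute per milligram of protein. Prior inhibition can persist through this treatment, which should be verified for each drug using unwashed cultures. Schedule the next exposure before activity climbs to 50% of time-matched vehicle.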